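Reducing a lanthanide from +3 to +2 can leave its L3-edge XANES peak, the white line, almost unmoved. An electron added to 4f lowers it by 7–8 eV, but one added to 5d perturbs the 2p core much less and lowers it by 1 eV or less (about 2 eV for Lu). Expect the large shift, and you will reject good samples as oxidized. Be alert when a compound looks reduced by UV-vis but trivalent by XANES. In tris(C5H4SiMe3) complexes of Gd, Tb, Dy, Ho, Er and Lu, the second derivative tells the two states apart: Ln(III) has a shoulder 2–3 eV below the white line that vanishes on reduction to 4fⁿ5d¹. One possible explanation is a 2p→5d transition that moves under the white line once 5d is occupied.

1. Measure the sample, its trivalent precursor and a 1:1 mixture against the same calibration foil. Use an unfocused beam, vacuum and 8–100 K together. The Sm(II) analogue lasts hours this way but oxidizes within seconds in a focused beam at room temperature under argon.

2. Compute all second derivatives with the same grid and smoothing. The shoulder shows as an extra minimum in the precursor. For Ho, it lies near 8073 eV and is weaker in the mixture. Its absence from the sample is a workable qualitative fingerprint of the reduced complex, but does not rule out some Ln(III) contamination.

3. Corroborate with two controls that are workable for Ho. First, compare UV-vis spectra before and after XANES on material kept from air. UV-vis gives only a rough estimate of survival because transfers lose material, diluent scatters light and insoluble products go unseen.

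4. Then expose a measured portion to air, remeasure it and confirm that the white line moves up to the trivalent position, by about 0.5 eV for Ho. Air need not regenerate the precursor, so use the minimum as a rough check for air damage only if it appears after this exposure.

The fingerprint fails for Sm, Tm and Yb, which add a 4f electron and keep the shoulder, so use their 7–8 eV shift. For other ligands, edges or metals, including Pr and Nd, validate the fingerprint on an independently characterized pair first. Where the electron could enter 5d, do not discard a sample just because its white line barely moves. Accept it as predominantly divalent if the precursor's minimum is gone and the UV-vis and air-shift controls agree.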